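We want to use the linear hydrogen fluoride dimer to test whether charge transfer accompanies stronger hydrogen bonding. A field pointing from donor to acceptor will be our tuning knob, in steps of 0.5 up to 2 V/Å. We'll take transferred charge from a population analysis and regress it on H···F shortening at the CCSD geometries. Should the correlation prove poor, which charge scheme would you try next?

I'd examine the other axis. It holds a geometric surrogate for strength, and a surrogate that levels off will spoil a correlation even when the real relationship is close. Nothing obliges the position of an energy minimum to keep pace with its depth.

Across your range the H···F separation is largely on a plateau, yet the field pulls density between the molecules and binding rises. You would be regressing a changing charge on something almost constant, and might reject a real connection whichever scheme you chose.

Replace shortening with the binding energy relative to monomers in the same field. Relax each free molecule with its dipole aligned, add their CCSD(T) energies at the basis set limit, and subtract the dimer's. Field-free monomers won't do, because the stabilization they would gain anyway would enter your regression as bonding.

Then plot the donor H–F red shift against that energy, remembering that isolated HF moves by roughly 80 cm⁻¹ per V/Å. At the stronger fields, transferred charge, red shift and binding should all increase together. Around 0.5 V/Å the frequency can move before binding appreciably does, so base your test on the energy and cite the shift as corroboration.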